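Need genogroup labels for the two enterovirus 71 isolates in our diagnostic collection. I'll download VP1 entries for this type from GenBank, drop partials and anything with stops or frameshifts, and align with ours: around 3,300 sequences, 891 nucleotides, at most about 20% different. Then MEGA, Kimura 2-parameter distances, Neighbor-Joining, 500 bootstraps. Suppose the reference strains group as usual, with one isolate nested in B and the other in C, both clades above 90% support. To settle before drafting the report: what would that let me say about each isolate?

I'm tracing what reaches the tree. Each isolate contributes only its VP1 sequence, so recombination elsewhere in the genome goes unseen. That is common in enteroviruses, but genogroups are defined by VP1, so it doesn't affect these labels. Filtering removes partial and faulty entries, and could thin out rare lineages, but the B and C references remain and group normally.

Next the alignment becomes distances. Could Kimura's correction distort them enough to move an isolate? At 20% observed difference it gives roughly 0.24 substitutions per site, and it will undercorrect somewhat because changes concentrate at third codon positions. That could alter deep branch lengths or the order of close relatives. To change a label, though, it would have to make an isolate's near neighbours look more distant than another genogroup differing at roughly 150 sites. That is implausible for sequences nested within well-supported clades.

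I would report one isolate as enterovirus 71 genogroup B and the other as genogroup C, based on complete VP1 phylogeny, giving the method and each clade's bootstrap support. Subgenogroup labels would need supported clustering with the corresponding references, and these assignments alone say nothing about virulence or the ancestry of the remaining genome.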